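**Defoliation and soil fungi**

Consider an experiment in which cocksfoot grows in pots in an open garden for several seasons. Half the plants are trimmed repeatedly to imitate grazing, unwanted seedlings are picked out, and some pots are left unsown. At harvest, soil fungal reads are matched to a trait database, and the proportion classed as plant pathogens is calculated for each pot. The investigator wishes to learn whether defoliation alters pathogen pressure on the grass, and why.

Such proportions arise by pooling every genus that typically attacks a plant of any kind. Over several seasons, a pot commonly acquires mosses, which stay when seedlings are picked out. Their parasites, such as Eocronartium, enter the same total as grass pathogens. One of them can therefore create or conceal a treatment effect. Unsown pots offer no safeguard, since a fungus may be missing there because shade, moisture and companion organisms differ.

The analysis has six stages, of which the third and fourth bear most on the conclusion.

1. **Survey the vegetation.** Estimate moss, liverwort and weed cover in sown and unsown pots, using photographs if necessary.
2. **Partition the effect.** For each variant and genus, compute c = d/D, where d is its treatment difference in mean relative abundance and D is the guild's. A value near 1 means that it accounts for nearly the whole net difference. Test genera separately with negative binomial models, controlling the false discovery rate.
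3. **Establish host ranges.** Verify the main contributors' identities and consult host records. Distinguish plausible grass pathogens, such as Pyrenophora, from generalists and specialists on other plants.
4. **Repeat the models.** Omit the dominant taxon, then all specialists on other plants, and present effect sizes for each version. Include diversity, because the decline of one abundant taxon makes a community more even.
5. **Interpret the remainder.** An effect that leaves with one taxon is that taxon's response. If its host is another plant, altered pressure on cocksfoot has not been shown. An effect among cocksfoot pathogens justifies testing induced defences or tissue supply. Abundance alone is never grounds for discounting a fungus.
6. **Verify the host.** Examine or sequence moss and grass separately, and relate the taxon to moss cover.

Direct evidence for the moss explanation remains scarce, so it must be checked in each experiment.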